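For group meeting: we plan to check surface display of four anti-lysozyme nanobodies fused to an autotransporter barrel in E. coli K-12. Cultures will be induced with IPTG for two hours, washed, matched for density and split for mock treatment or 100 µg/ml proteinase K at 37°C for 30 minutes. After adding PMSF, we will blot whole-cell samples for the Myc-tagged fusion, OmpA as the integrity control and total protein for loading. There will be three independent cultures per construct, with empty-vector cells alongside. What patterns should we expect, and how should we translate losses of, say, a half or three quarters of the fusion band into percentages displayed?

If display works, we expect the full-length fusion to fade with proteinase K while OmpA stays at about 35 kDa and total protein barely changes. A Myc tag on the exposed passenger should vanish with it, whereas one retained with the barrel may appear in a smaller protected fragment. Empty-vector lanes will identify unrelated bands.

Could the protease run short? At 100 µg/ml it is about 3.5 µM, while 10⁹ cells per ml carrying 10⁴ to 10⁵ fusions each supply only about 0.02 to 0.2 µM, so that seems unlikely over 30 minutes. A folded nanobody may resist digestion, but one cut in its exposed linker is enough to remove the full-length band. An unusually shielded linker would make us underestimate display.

Leaky cells would push the estimate the other way, so is our integrity control as easy to digest as a fusion stranded inside? OmpA is anchored in the envelope and might be better protected. The size of that difference has been measured in only a small set of experiments and cannot be calculated. Stressed cells can keep nearly all their OmpA while losing around half of a soluble periplasmic protein. Losing half the fusion could therefore mean no display at all.

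We should probe the same mock and digested samples for SurA, since empty-vector cells lack the stress that the fusion causes. If fusion and SurA fall together, exposure has not been demonstrated. If the fusion falls clearly further, we can estimate exposure as 1 − F/S, where F and S are their remaining fractions. With half the SurA left, fusion losses of a half and three quarters would suggest about zero and 50%. That correction is rough and unvalidated, so we will confirm positives by staining unpermeabilized cells.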